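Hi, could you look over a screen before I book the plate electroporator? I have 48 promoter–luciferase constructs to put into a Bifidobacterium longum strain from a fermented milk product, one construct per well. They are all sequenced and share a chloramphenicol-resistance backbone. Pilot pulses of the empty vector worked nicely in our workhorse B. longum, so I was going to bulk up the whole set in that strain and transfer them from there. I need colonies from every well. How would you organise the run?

Change the bulking step before you make 48 preps. The workhorse will stamp its own methylation on every construct, and the dairy strain may have quite different restriction systems. That DNA could do worse than unmethylated DNA, perhaps because some enzymes specifically cut methylated targets. Nobody knows how common this is, and a plate instrument does nothing to prevent it.

First, ask whether anyone has a restriction-deficient version of the dairy strain that still methylates normally. Producing DNA there could gain you a hundredfold or more, while your screen stays in the wild type. Failing that, move all the constructs into dam⁻ dcm⁻ E. coli and prep them from it.

Next, establish delivery in cuvettes. Culture the dairy strain anaerobically in MRS plus cysteine and 0.2 M sucrose until OD600 reaches 0.3–0.4. Chill it, give it two cold 10% glycerol washes, and concentrate it 75-fold. Combine 100 µL with 0.5–1.5 µg of unmethylated DNA (250 ng if matched) for 15 minutes on ice. Try 1.5 kV for about 5 ms across 1 mm. Add 0.9 mL of broth, allow 2.5 anaerobic hours at 37°C, and select for two to three days, with 10 µg/mL chloramphenicol if appropriate. Then retune for your plate's gap and well volume.

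Then spend a few wells on DNA source. With one batch of dairy-strain cells, run equal masses of one construct from each host in triplicate, including unmethylated DNA and DNA-free wells. Divide colonies by the product of micrograms and fraction plated. Without methylome evidence of a match, the workhorse qualifies only by beating the unmethylated prep here.

Finally, if wells stay empty, confirm that the backbone replicates in this strain, since no donor can fix that. Where restriction is active, remove the relevant sites or make a donor with early stops in the dairy strain's endonuclease genes. Target enzymes whose sites your constructs contain, and spare the methyltransferase and specificity genes.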